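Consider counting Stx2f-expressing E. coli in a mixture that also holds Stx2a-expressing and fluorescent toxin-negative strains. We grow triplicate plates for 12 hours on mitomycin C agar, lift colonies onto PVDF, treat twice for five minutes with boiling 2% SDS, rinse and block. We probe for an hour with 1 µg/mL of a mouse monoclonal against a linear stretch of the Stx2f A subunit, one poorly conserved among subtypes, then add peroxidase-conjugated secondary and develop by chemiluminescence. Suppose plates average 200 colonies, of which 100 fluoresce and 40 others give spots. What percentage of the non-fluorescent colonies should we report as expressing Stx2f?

I have 100 non-fluorescent colonies and 40 spots among them, so I need to ask whether any step could add or hide a substantial number of spots.

My first concern is that the antibody might also bind Stx2a, since mitomycin C will induce both toxins strongly and lysis will expose both. But this is a monoclonal against one linear stretch that is poorly conserved among subtypes. Unfolding Stx2a cannot give it the missing sequence. To alter the count, Stx2a would have to retain enough of the contact residues to give a scorable spot after washing, and at an ordinary antibody concentration of 1 µg/mL I think that unlikely. A pure Stx2a lift would confirm it, but I have no reason to discount the spots.

Next I consider what boiling SDS does besides lysing cells. It separates the toxin subunits and unfolds them, which would destroy a conformational epitope but should expose this linear one. It may strip some protein from the PVDF, although an induced colony supplies plenty, and scoring needs only a visible spot. Rinsing removes the detergent before the antibody arrives. The treatment also inactivates bacterial peroxidases that might otherwise generate light. It will destroy fluorescent protein signal too, so fluorescence must be scored on the plate, as the count of 100 implies it was.

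Finally, mitomycin C induces prophages and can kill cells as well as raise toxin production. That could make the plate's composition differ from the inoculum's, but I am being asked about the colonies that grew. Released toxin could spread, yet 200 colonies on a standard plate lie several millimetres apart on average, so spots should remain assignable, and the fluorescent negatives would reveal serious smearing.

I would report 40 out of 100, or 40% of the non-fluorescent colonies, as expressing Stx2f. That corresponds to 20% of all colonies.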